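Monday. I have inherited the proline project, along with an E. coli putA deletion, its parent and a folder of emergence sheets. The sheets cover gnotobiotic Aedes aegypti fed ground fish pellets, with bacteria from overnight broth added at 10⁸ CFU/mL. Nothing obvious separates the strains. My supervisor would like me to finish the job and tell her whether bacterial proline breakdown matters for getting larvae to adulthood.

I am tempted to time pupation more closely, but what did this mutant ever have to do? It arrived in huge numbers, already fattened on broth. The larvae could probably live largely on what those cells brought, and closer timing would not change that.

I need the bacteria to grow on the pellets. I will set up both strains at 10³ CFU/mL beside 10⁸, with washed cells, plated doses, identical food and bacteria-free wells. If the parent falters, I will raise the low dose just until it is reliable. Five independent runs, scored daily for 14 days, should be a reasonable start.

Could the mutant simply fail to establish? I must plate water over time, and fourth instars too, before blaming metabolism.

Then I will fit a binomial model with strain, dose, their interaction and a random run effect, correcting the within-dose comparisons. A deficit confined to the low dose, with normal counts, would send me to complementation. I know of masking only for fatty acid mutants, so proline may truly be dispensable on this diet. I will say so only if the low-dose interval rules out a meaningful loss.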